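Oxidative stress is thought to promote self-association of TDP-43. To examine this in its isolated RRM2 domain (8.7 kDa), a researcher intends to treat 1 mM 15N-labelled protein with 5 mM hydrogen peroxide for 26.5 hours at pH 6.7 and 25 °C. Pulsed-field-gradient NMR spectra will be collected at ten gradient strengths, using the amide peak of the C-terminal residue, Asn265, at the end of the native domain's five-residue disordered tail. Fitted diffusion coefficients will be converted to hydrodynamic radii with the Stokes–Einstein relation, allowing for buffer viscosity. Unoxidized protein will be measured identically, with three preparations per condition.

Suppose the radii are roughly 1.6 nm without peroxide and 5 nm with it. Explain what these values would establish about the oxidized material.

Over 26.5 hours in peroxide, an RRM2 molecule can have its cysteines oxidized, form disulfides with neighbours, lose its fold and join larger assemblies. Throughout, Asn265 sits at the end of a disordered tail. Its rapid local motion can keep its peak sharp even when the core becomes too broad to see. During the diffusion delay, however, it travels micrometres with whatever particle carries it, so it reports the translation of that whole particle.

The tail could become trapped in some aggregates, removing them from the measurement. A charged chain end already disordered in the native protein is likely to stay mobile in small soluble assemblies, so this mainly concerns very large or precipitated material. Losing those particles, or including residual monomer, would lower the apparent radius. Neither could create a threefold increase, although comparing integrated signal before and after oxidation would show how much protein is represented.

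The molecule might instead simply unfold and drag more solvent. A fully unfolded chain of this length would have a radius of roughly 2.5 nm, only half the observed value, whereas 1.6 nm fits the folded monomer. Viscosity cannot bridge the gap either, since it would need to rise two- to threefold, which is implausible for about 9 mg/ml of a small protein that remains a free-flowing solution.

The values would therefore establish that peroxide causes RRM2 to self-associate under these conditions, giving soluble assemblies with an apparent hydrodynamic radius of about 5 nm. This is a signal-weighted average over the particles visible by NMR. It does not fix the subunit number: the roughly thirtyfold increase in hydrodynamic volume would mean about thirty subunits only if they were packed as compactly as the monomer, and disordered assemblies would need far fewer.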